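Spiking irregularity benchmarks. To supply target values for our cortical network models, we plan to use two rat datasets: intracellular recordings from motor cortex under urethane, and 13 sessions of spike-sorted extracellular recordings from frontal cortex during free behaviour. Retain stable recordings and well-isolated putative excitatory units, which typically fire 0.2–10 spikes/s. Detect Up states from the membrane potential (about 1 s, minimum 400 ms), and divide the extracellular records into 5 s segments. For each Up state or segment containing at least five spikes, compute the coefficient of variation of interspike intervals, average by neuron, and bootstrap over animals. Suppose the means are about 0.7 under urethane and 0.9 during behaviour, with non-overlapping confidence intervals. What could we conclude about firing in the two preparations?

An interval reaches your average only if both its spikes fall inside one window. Under urethane, that discards intervals spanning Down states and caps the rest near one second, whereas behavioural segments admit much longer pauses and slow rate changes. The five-spike threshold then selects Up states firing at roughly 5 spikes/s or more, against 1 spike/s during behaviour, often leaving only four to six intervals.

Such small samples underestimate the coefficient of variation. A Poisson train, whose true value is 1, gives roughly 0.75–0.85 from four intervals, depending on the variance formula, but about 0.95 from twenty. Add the rate fluctuations captured by longer windows, and the analysis could produce much or all of your 0.2 gap. Bootstrapping preserves this bias, so separate confidence intervals don't help.

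You therefore couldn't conclude that firing is intrinsically more regular under urethane. Recut the behavioural records into windows matching the Up-state durations, apply the same threshold, and compare at matched spike counts. I expect the behavioural value to fall and the gap to shrink. Any remainder would still mix anaesthesia with cortical area and recording method. For model targets, pass simulated spikes through each dataset's exact windowing and selection before comparing them with 0.7 and 0.9.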